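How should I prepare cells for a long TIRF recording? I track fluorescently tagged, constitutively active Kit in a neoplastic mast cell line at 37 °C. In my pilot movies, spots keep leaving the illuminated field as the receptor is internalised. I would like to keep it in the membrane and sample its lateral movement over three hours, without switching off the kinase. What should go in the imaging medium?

Use 50 µM Pitstop 2 together with 1 µg/mL filipin from the start, and verify by blot that you still have the receptor. A clathrin inhibitor alone looks sufficient, but mutant Kit apparently switches to raft-dependent entry and is broken down within roughly three hours. You could easily mistake the vanishing spots for bleaching. Filipin blocks that alternative entry.

Not every lab gets the same outcome, and the rescue has little support beyond one mouse line, so try four dishes first: solvent, Pitstop 2, filipin and both. Confirm membrane localisation, then lyse matching dishes at three hours. Measure mature Kit, which runs at about 160 kDa plus your tag, against a cytosolic loading control. The combination should keep it close to the solvent level. Showing that transferrin uptake has stopped will not answer this.

Filipin is light-sensitive, so prepare it fresh and keep illumination low. It also binds cholesterol and may itself change receptor movement, so examine the filipin-only movies before interpreting your diffusion values.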